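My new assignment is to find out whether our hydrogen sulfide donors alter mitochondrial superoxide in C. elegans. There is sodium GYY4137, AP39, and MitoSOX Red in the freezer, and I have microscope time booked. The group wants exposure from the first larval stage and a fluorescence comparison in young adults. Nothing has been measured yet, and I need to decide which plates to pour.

Putting everything in one plate would be easiest, but 100 µM GYY4137 can quench 10 µM MitoSOX there. I'd see barely fluorescent worms and credit the donor, while my unstained and oxidant-only controls looked fine. Nanomolar AP39 seems compatible, but the evidence on both is sparse and the chemistry is unsettled.

My first plates therefore get bacteria and no worms. For each donor I'll prepare vehicle, compound, vehicle with dye, and compound with dye, mixed and incubated as in the real experiment, and compare color and fluorescence. Unoxidized probe gives little light, so I'll also run those combinations in buffer with xanthine and xanthine oxidase. I need (compound with dye − compound alone) / (vehicle with dye − vehicle alone). If that sits below one by more than my replicates vary, sharing is out. If AP39 passes, it can accompany the dye from L1.

GYY4137 gets separate staining, which I'll have to pilot because it isn't validated. I'll take synchronized L1s to young adulthood at 20°C on donor or vehicle, with no probe. After three M9 washes, both groups go into the dark on one batch of donor-free plates, with MitoSOX at 10 µM over the full agar volume. The effect could fade off treatment, so I'll stop as soon as vehicle worms are clearly above autofluorescence. They then get an hour on seeded, reagent-free plates to empty the gut. I'll hold microscope settings constant and quantify terminal pharyngeal bulbs from raw images.

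Could donor travel with the worms? I'll expose some controls briefly just before washing, and they ought to stain normally. That still won't exclude interference from internalized donor. I also need a parallel membrane potential measurement, because depolarized mitochondria take up less probe. Any decrease needs backing from a genetically encoded mitochondrial sensor, and near-background images will send me back to check the dye.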